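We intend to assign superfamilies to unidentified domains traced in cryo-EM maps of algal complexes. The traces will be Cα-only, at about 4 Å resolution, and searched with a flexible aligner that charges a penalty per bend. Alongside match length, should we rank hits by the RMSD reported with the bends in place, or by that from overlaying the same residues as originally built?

Consider what the wrong hits are allowed to do. Every candidate gets to rearrange itself before being marked, and a test that tolerates rearrangement loses its ability to detect a wrong arrangement. All that remains to be matched is small pieces, which unrelated objects often share.

For you, a domain with similar helices packed differently could approach the true relative's RMSD and put the wrong name on your density. The penalty is little comfort, since bent RMSD discriminates worse among distant protein domains even when bends cost something. I suspect that holds for your traces, although tracing errors could change the balance.

I would take your second option, using flexibility only to decide which residues correspond. Save those N pairs, drop the per-fragment movements, centre the two sets of original coordinates, and fit one rotation to them all. Turn off automatic pruning, because the badly fitting residues help expose a false hit. Rank by RMSD − mN, lowest first, with m trained on labelled pairs. Before tackling the unknowns, try both scores on comparable traces of known identity. At equal sensitivity, rigid RMSD should admit fewer wrong superfamilies.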